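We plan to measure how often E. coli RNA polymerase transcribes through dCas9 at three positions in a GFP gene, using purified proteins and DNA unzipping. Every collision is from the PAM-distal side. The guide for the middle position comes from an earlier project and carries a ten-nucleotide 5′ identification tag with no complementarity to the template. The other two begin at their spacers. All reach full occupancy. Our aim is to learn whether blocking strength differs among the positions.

**Design.** A direct comparison would confound position with the tag. Unpaired 5′ bases weaken PAM-distal blocking even at full occupancy, probably by helping the hybrid start to unravel. Strengthening requires an extension that pairs with the displaced strand, which this tag cannot do. We will therefore remake the middle guide untagged and compare positions using only untagged guides.

**Secondary comparison.** We expect higher read-through with the tag. Because supporting evidence is sparse, we will measure both middle guides. A pilot will set sample sizes across chambers, with chase time and GreB constant.

**Estimation.** We will record initial fractions with both proteins (B), polymerase alone (A), dCas9 alone (C) and neither (N), plus spontaneous loss probabilities for polymerase (r) and each dCas9–guide complex (d). After the chase, U is the fraction with polymerase over 60 base pairs upstream of the target, and F is the fraction bare or with polymerase downstream.

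With c = 1 − U/[(A + B)(1 − r)] and q = c(1 − r) + r, read-through is (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]. Eviction followed by stalling will not count as read-through.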